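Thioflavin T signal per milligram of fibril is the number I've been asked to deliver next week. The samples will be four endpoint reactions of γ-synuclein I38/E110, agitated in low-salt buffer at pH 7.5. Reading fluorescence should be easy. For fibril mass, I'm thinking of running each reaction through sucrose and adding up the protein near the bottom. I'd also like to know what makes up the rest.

I should get the mass by pelleting, and save the gradient for the supernatant. About a third of the protein in these reactions won't pellet in a short spin. It contains oligomers, yet lands with fibrils in 50% sucrose. Summing the bottom fractions would therefore make my denominator too large.

After reserving unspun material, I'll centrifuge each reaction in buffer for 30 minutes at 100,000g and measure s, the proportion left in solution. That liquid goes at once onto a 10–50% step gradient for 4 hours at 113,000g, beside monomer and fibril standards. I'll assay all fractions, check recovery, and find m, the monomer zone's share. Workable estimates are then s × m for monomer and s × (1 − m) for oligomer.

I'll also view the 50% fraction by negative-stain electron microscopy, and revisit the first spin if I see fibril fragments.

For the dye normalization, I'll divide by total protein mass × (1 − s), and describe that as pelletable mass, covering fibrils and any other large aggregates.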